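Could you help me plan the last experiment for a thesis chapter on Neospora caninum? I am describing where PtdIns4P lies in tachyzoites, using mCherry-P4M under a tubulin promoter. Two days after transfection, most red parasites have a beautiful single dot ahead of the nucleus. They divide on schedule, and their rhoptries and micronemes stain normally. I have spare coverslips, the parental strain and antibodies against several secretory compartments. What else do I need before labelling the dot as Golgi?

First stain a dense granule protein in both your transfectants and the parental strain. In Toxoplasma, strong P4M expression can gather granule cargo into a cluster of small vesicles just where you see your dot. Growth, rhoptries and micronemes still look normal. Whether Neospora responds likewise needs its own test.

Add non-binding P4M K568A and the weaker probe GOLPH3 as further samples, and co-stain a trans-Golgi marker. With the red channel hidden, call the granules dispersed, clustered or absent in at least 50 vacuoles per sample, in each of three replicates. If cargo piles into your dot but stays scattered in the parent and mutant, your reporter induced the structure.

Next, group cells by total probe fluorescence and find the range in which granules look parental. Take your thesis images from that range, preferably with GOLPH3, and label as Golgi only what overlaps the marker. Keep dividing cells separate, since in Toxoplasma P4M relocates to the Golgi at that stage even though the cargo remains clumped.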